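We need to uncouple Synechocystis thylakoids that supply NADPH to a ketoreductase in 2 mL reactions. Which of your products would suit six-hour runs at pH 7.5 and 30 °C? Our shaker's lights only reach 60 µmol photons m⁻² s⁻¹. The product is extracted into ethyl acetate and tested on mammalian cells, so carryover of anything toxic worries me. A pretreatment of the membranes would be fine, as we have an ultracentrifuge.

I'd use EDTA, which uncouples by removing F1 and washes out. It also strips the phycobilisome antennae, so restore them or your dim light may cancel much of the gain.

1. Incubate thylakoids (20 µg chlorophyll/mL) in magnesium-free buffer with 10 mM EDTA for one hour at 4 °C. Sonicate on ice six times for 30 seconds.
2. Wash twice in buffer with 10 mM MgCl₂ (150,000 × g, one hour).
3. Add sucrose-gradient-purified phycobilisomes, starting at 18 µg phycocyanin per 5 µg chlorophyll. Pellet after 20 minutes in darkness at room temperature.
4. Replenish ferredoxin (10 µM) and FNR (1 µM). Confirm that ammonium chloride no longer stimulates electron transport in bright light.
5. Test an extracted, substrate-free reaction on your cells.

Alternatively, use 5 mM ammonium chloride in the reaction, as it barely extracts. Pretreating with 1 to 5 µM gramicidin D also uncouples, but ethyl acetate may extract it. Avoid FCCP and CCCP, which extract readily.

Initial gains may not last, so compare six-hour yields against unstripped membranes also given phycobilisomes.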